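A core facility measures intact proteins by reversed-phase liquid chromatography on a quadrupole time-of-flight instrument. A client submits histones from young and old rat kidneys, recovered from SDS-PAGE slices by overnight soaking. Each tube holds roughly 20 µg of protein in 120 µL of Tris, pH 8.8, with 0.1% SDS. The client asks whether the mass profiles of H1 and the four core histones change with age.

**Question 1. Which precipitant should remove the detergent, and why?**

The facility should choose trichloroacetic acid (TCA) at about 25%, which keeps H1 and yields a pellet that redissolves. Adding the customary acetone to these basic eluates can favor H4, leave H1 undetectable, and generate peaks at successive +98 Da intervals that could be read as proteoforms. Base probably converts some acetone into condensation products that attack protein. This happens in the tube, so using chromatography in place of capillary electrophoresis changes nothing. A colder or shorter incubation is not a reliable remedy, while gel filtration and methanol/chloroform/water precipitation risk heavy losses of some histones.

**Question 2. How should each tube be processed?**

Add 40 µL of 100% (w/v) TCA drop by drop, invert, and hold on ice for 30 minutes. Centrifuge for 10 minutes at 10,000 × g and 4 °C, then draw off the supernatant. Give the pellet two 500 µL washes of ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C. Acetone should pose less risk at this stage because the pellet is acidic. After 20 minutes of air-drying at room temperature, dissolve it in 100 µL of LC-MS water and vacuum-dry. With the acetone gone, redissolve in enough 50 mM ammonium acetate, pH 9, to suit the protein amount, and dilute into the starting mobile phase.

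**Question 3. What must be checked before attributing a difference to age?**

Support for this cleanup is limited and mostly qualitative, so carry a standard of all five histones through it. Compare input, eluate and final pellet band by band on a gel to locate losses, allowing for up to about half overall. Against untreated standard, the spectra should retain H1 and show no added +98 Da series. Watch H4 closely, since TCA favors the larger H1, and correct ratios between families for recovery.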